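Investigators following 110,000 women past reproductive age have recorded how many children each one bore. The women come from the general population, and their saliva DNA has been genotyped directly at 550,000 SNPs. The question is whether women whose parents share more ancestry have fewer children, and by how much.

Shared parental ancestry creates long homozygous stretches that unmask rare recessives. Fertility should therefore follow F_ROH, the genomic proportion in stretches exceeding 1.5 Mb. The customary F_UNI is approximately that proportion plus random matching of common alleles.

A slope is covariance divided by predictor variance. Random matching enlarges only the denominator, giving β_UNI/β_ROH ≈ var(F_ROH)/var(F_UNI), which is smallest in outbred populations.

So regress the number of children on F_ROH, with age and ten principal components. Since published findings conflict, verify that F_ROH holds its effect when F_UNI is added.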